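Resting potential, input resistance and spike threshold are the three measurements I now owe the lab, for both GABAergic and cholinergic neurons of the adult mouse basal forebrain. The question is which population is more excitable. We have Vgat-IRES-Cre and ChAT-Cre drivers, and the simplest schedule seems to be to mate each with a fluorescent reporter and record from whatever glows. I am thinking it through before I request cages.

A glowing cell in a cross does not tell me that Cre is active now, because recombination at any age leaves a permanent mark. With Vgat-IRES-Cre, a cross can label most cholinergic neurons as well, which would blur the very difference I am measuring. Adult Cre-dependent virus largely avoids them. Support for this extends only to ZsGreen in the horizontal diagonal band and ventral pallidum/substantia innominata, so I will regard other combinations as unverified until stained.

ChAT-Cre crosses usually match virus for specificity. Breeding is fine there, provided I exclude mice with obvious stray expression.

For the Vgat animals, I need surgery time. I will inject 30 nl of Cre-dependent AAV, serotype 10 at about 1 × 10^12 genomes/ml, at eight weeks and slice four weeks later.

Since findings are mixed across labs, I will run ChAT staining on our twelve-week-old tissue. I expect very few positive cells among the Vgat labels and about nine in ten or better among the ChAT labels, and will then start recording. Today I will order the virus and request reporter matings for ChAT-Cre alone.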